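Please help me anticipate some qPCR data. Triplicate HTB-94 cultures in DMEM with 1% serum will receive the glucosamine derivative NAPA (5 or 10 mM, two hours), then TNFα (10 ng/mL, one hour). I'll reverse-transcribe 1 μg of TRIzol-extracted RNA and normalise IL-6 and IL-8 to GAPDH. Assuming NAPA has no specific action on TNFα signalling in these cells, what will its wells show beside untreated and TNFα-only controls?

For the first two hours, the chondrosarcoma cells sit in low serum with a small, uncharged sugar derivative. At 10 mM, NAPA adds roughly 10 mOsm to medium of over 300 mOsm, a change of about 3% that cells readily accommodate. Its glucosamine nitrogen is in an amide bond, so it does not bring the acid load of glucosamine hydrochloride. Glucose remains plentiful, and 1% serum is easily tolerated over this period.

Could the dose nevertheless injure the cells enough to imitate inhibition? It would have to disable inducible transcription within just three hours. Modest cell loss would not suffice, since equal RNA input and GAPDH normalisation cancel differences in cell number. A general transcriptional shutdown could lower newly induced messages relative to long-lived GAPDH mRNA, but that requires severe, rapid injury, which is unlikely with this compound and exposure.

When TNFα arrives, the cells should therefore still be responsive. IκB is degraded within minutes, NF-κB enters the nucleus, and IL-6 and IL-8 transcripts accumulate. At one hour, TRIzol stops the process while both messages are elevated.

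With no specific action on this pathway, the 5 and 10 mM NAPA wells should look like the TNFα-only wells. Both transcripts should be clearly above untreated levels, roughly severalfold to tens of fold, with similar GAPDH Ct values throughout and no consistent decline with NAPA dose.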